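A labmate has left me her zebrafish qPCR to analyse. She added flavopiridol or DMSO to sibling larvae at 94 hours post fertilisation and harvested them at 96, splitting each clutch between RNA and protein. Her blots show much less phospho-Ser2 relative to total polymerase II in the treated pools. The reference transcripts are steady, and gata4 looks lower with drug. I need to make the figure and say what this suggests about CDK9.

A 96-hour harvest makes me check when dosing began. After days in flavopiridol, larvae can regain Ser2 phosphorylation, and a transcript can end up on the opposite side of control from where it started. In cultured cells, some messages rebound within a day even under continued suppression. Either would make an endpoint hard to read.

These fish, though, went into drug at 94 hours. That is a two-hour exposure, and the blot shows the target suppressed in the very same pools. I already have the early response, so there is no reason to add a time course before interpreting it.

I'll do the ordinary analysis. For each pool, I'll subtract the mean reference Ct from the gata4 Ct, then subtract the sibling DMSO value to get ΔΔCt. I'll plot 2^(−ΔΔCt) by clutch and run a paired test on the ΔCt values. If the decrease holds, I'll write that acute flavopiridol treatment lowers gata4 in whole larvae, consistent with CDK9 supporting its expression. I won't claim direct regulation, particularly as the compound inhibits other kinases too.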